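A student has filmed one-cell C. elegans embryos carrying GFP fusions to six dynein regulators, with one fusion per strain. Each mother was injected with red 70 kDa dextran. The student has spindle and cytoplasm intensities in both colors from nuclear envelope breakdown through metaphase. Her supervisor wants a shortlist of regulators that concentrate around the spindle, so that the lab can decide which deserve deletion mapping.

**Can she shortlist by dividing green by red?**

No. Dextran itself gathers in the spindle region after breakdown. If both were enriched 1.5-fold, a good candidate would score one and be dropped.

**What should she inject instead?**

She should try fluorescent polyethylene glycol (PEG), since other dextran sizes also accumulate. Evidence for PEG is limited, so she must confirm that its spindle-to-cytoplasm ratio settles near one.

**Which regulators go forward?**

After PEG plateaus, she divides each protein's spindle-to-cytoplasm ratio by PEG's. Those reproducibly above one qualify, although specific binding remains unproven.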